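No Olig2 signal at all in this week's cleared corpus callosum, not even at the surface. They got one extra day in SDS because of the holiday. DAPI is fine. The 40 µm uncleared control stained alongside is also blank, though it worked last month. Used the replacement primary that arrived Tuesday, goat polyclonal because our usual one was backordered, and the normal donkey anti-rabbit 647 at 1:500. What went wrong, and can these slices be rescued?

Your secondary doesn't match the new primary. The replacement was raised in goat, and donkey anti-rabbit won't recognize it. That explains why the uncleared control is blank too, which the extra day in SDS can't account for. The slices are very likely rescuable, since the goat antibody should still be bound.

- Wash out any mounting medium in PBS with 0.1% Triton, with several changes over a day. There's no need to strip or re-clear.
- Add donkey anti-goat 647 at 1:500 for your usual secondary time, or about three days for slices a few hundred microns thick, rocking in the dark.
- Use donkey serum or BSA in the buffer. Avoid goat serum, which soaks up anti-goat secondary, and choose IgG-free BSA if you can, since bovine IgG cross-reacts.
- Wash for a day, return to your index-matching medium and image as usual.

Try the 40 µm control first, with two hours of secondary at room temperature, and you'll know the same day. You should see plenty of nuclei, often in rows along the fibers. Meanwhile, keep the thick slices in PBS with azide at 4 °C in the dark.

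Do check what you blocked with. If it was goat serum, or you used goat-raised secondaries in other channels, anti-goat will label those too. In that case the cleaner rescue is to restain with a rabbit anti-Olig2, borrowed if necessary, and your normal secondary.

If the control stays blank with the right secondary, stain a fresh thin section with the new primary at a few dilutions around the datasheet recommendation, since your rabbit dilution may not carry over. If the control works but the cleared slices are weak, repeat the primary and then the secondary, and only suspect the extra SDS if that fails.

If you're comparing counts or intensity with earlier batches, run the goat and rabbit antibodies on adjacent sections before pooling the data.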